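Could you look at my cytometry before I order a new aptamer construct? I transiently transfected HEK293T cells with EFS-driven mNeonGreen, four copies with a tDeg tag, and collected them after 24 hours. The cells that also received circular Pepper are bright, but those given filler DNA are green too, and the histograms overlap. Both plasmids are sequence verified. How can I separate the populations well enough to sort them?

Change the reporter's promoter first. Your glowing control suggests that EFS supplies protein faster than the cells can degrade it, and a better aptamer would leave that background in place. EFS typically allows only about twofold separation, whereas UbC can give about tenfold. Going down to miniCMV sacrifices signal and gives about sixfold. Those figures have limited support, so test both replacements at your sorting time, with comparable Pepper expression. For each, divide the Pepper mean by the filler mean. Sort with the highest-ratio construct whose control is nearly dark and whose positives are readily detectable.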